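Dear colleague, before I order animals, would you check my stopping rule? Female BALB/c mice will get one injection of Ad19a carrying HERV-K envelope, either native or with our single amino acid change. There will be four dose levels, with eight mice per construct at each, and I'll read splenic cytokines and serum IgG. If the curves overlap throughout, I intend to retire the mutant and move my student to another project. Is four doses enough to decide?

Overlapping curves can arise in this system even when the antigens differ. A HERV-K envelope mutant that matches wild type across Ad19a doses in mice can give stronger T cell and antibody responses as mRNA, and stronger antibody responses as adjuvanted protein. One possible reason is that every transduced cell makes so much antigen that the mutation stops mattering, while dilution mostly changes how many cells are transduced. Four doses therefore cannot justify retirement.

Here is what I would do if the curves overlap. Formulate both constructs as mRNA in lipid nanoparticles and allow about ten mice for each. Prime and boost intramuscularly with 1.5 µg, dividing 100 µL between the hind legs. Stimulate splenocytes with peptide for 5 hours, count T cells positive for both IFN-γ and TNF-α, and run your antibody ELISA. Responses will be lower overall than with Ad19a, so judge the mutant against wild-type mRNA.

Budget for twenty more mice, and keep your student on the mutant until that comparison is finished.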